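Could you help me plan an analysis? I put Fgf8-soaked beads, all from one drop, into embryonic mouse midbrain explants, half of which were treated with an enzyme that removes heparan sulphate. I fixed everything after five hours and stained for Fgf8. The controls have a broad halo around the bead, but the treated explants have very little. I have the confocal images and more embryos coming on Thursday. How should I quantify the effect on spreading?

First find out whether the beads still hold equal amounts. Tissue can change its source, and without heparan sulphate a bead may lose about half its signal within hours. Your faint halo could be the remains of a gradient that initially exceeded the control.

1. On Thursday, culture both groups in parallel and fix at one, two and five hours.

2. In every explant, measure a thin band just inside the bead's outer edge. If it saturates, add a shorter exposure, identical for all groups.

3. Measure tissue separately in 10 µm rings out to about 200 µm. Subtract the corresponding blank-bead background from bead and tissue values. Scale everything to one reference, such as the mean innermost ring of the one-hour controls.

4. Calculate each profile's area. Plot log intensity against distance for an exponential and against log distance for a power law, and choose by the residuals. In the power law, log I = a + b log d, with d in micrometres from the bead edge, b describes decay and a estimates log intensity at 1 µm.

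5. Before comparing gradients, analyse bead signal by two-way ANOVA on treatment and time, with confidence intervals. Check that the intercepts agree, although these come from tissue and cannot replace bead readings.

6. Where beads match, read area and slope differences as tissue effects. Otherwise, report the depletion and use earlier, matched times. Dividing by final bead signal is not a validated correction, because earlier output also built the gradient.

7. Claim a steady state only if successive profiles agree within a group.

If your existing images show depleted beads, they alone cannot separate source from tissue. Depletion could mean faster release or lower stability, and may explain only part of the loss. Evidence on timing is limited, so let your own series set the window.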